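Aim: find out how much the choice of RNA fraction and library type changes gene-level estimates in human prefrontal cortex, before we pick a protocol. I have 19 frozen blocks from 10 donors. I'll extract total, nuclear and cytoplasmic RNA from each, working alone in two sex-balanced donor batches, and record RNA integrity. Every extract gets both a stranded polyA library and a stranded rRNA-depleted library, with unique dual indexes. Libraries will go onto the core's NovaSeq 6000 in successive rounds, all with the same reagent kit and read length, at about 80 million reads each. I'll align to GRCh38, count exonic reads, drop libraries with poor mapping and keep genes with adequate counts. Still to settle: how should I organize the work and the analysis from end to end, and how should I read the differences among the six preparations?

Your six preparations sample different RNA populations, so it helps to follow a transcript through them. Freezing damages membranes, letting some nuclear RNA leak out, while some cytoplasm stays attached to nuclei. The fractions will therefore be enriched rather than pure. PolyA selection then leaves behind non-polyadenylated RNA and the 5′ portions of broken transcripts. Depletion retains both, along with much pre-mRNA, whose intronic reads your counting discards. Nuclear depleted libraries will probably give the fewest exonic counts.

Sequencing rounds could add differences of their own, but these would have to rival the preparation effects to mislead you. With the same instrument, chemistry and read length, run variation is usually small, whereas selection chemistry shifts many genes severalfold. Spreading preparations across rounds is ample protection.

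Filtering could also hide the differences you want. A cutoff on exonic assignment would penalize good nuclear libraries, and requiring expression everywhere would remove protocol-specific genes. Judge quality within each preparation, and keep genes adequately expressed in any one. Likewise, low integrity scores in nuclear extracts can simply reflect scarce mature rRNA.

Your design should answer the question. Take all three extracts from comparable material within each block, split each between library types, and keep each block's six libraries together through preparation and sequencing, giving 114 in all. Record intronic, mitochondrial and rRNA shares and coverage bias. Normalize, then fit fraction, library type and their interaction, with extraction batch and with blocks nested in donors, using something like voom with dream. Expect library type to dominate, with histone and many noncoding RNAs higher after depletion, and NEAT1 and MALAT1 higher in nuclear extracts. Read these as differences in relative representation, since they don't measure absolute amounts per compartment. Total polyA suits mature mRNA from intact tissue, while total depleted suits variable integrity or broader coverage.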